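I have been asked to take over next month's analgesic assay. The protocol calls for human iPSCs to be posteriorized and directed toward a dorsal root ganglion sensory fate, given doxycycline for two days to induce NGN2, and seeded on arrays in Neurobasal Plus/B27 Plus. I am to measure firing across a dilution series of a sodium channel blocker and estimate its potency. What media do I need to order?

Seeding in Plus catches my eye, since it steers newly induced NGN2 neurons posteriorly, even after forebrain patterning. If I wanted cortical cells, I would need ordinary Neurobasal and retinoid-free B27 to cover the first week. But these are sensory neurons that we posteriorize on purpose, and such cells show their expected markers in Plus. I have no forebrain identity to protect, so there is no reason to add a second medium. I will order Neurobasal Plus and B27 Plus and use them from the day of seeding.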